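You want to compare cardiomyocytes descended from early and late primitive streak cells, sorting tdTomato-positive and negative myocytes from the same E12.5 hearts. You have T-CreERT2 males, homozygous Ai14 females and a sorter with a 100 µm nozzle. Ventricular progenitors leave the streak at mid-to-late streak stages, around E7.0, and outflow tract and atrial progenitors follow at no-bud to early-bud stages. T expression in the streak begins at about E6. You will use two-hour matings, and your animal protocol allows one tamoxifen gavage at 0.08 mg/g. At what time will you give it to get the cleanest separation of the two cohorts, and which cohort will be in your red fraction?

The two cohorts leave the streak perhaps half a day apart, with ventricular progenitors going at around E7.0. Two-hour matings give me good control of conception, but a tamoxifen gavage is hardly a sharp pulse. I expect recombination to begin within several hours and, at 0.08 mg/g, to continue for a day or more.

My first thought is to dose early and make the ventricular cohort red. That requires the drug to disappear before the later progenitors express T. A gavage at E6 or E6.5 would probably still be active as those cells pass through the streak, labelling both groups. I could dose well before T comes on and use the tail of the exposure, but then the boundary depends on gradual clearance, and weak labelling would leave many early descendants in the negative fraction.

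The onset of exposure should be the sharper edge. Cells turn T down after leaving the streak, so if active drug arrives once the ventricular progenitors have lost their CreERT2, they should stay negative. Lingering drug then labels still later mesoderm, which matters little when I am sorting only cardiomyocytes.

Leftover CreERT2 protein does worry me, because dosing at E6.75 could catch cells that have just departed. Waiting until E7.75 would risk missing much of the atrial and outflow cohort. Allowing for the delay in drug activation, I favour dosing shortly after E7.0. Littermates will differ in stage, which blurs the boundary without changing this logic. The nozzle should comfortably pass E12.5 myocytes, and five days is ample for tdTomato to accumulate.

I would give the gavage at about E7.25, counted from the midpoint of mating, and the red fraction will be the late cohort, mainly outflow tract and atrial myocytes. The negative fraction will be enriched for early descendants, with some unrecombined late cells. My one check would be to section a few littermate hearts, looking for red poles and a largely dark left ventricle. I am confident about the direction, though less sure of the best hour.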